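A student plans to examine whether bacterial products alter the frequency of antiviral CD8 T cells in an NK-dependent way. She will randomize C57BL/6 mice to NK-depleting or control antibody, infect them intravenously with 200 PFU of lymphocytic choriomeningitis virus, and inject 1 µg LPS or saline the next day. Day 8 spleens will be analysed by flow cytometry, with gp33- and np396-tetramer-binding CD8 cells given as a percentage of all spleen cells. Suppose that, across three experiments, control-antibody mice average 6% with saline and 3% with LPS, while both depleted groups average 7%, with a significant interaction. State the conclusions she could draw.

Because her readout is a percentage of all spleen cells, it is worth asking whether the denominator could produce this pattern. To turn 6% into 3% with unchanged numbers of specific cells, LPS would have to double spleen cellularity, and do so only in mice with NK cells. A single 1 µg dose given a week earlier is unlikely to do that on top of the expansion LCMV already causes. Removing NK cells, which make up only a few percent of the spleen, barely changes the denominator directly. Her question also concerns frequency, which is what she measures. Total spleen counts would let her extend the claim to absolute numbers.

The other consideration is what the antibody removes. Anti-NK1.1, the usual choice in C57BL/6 mice, also affects NKT cells and some other innate lymphocytes. This is a modest limit on attribution, since NK cells are the main target and are well able to restrain T cells during LCMV infection. Direct loss of activated CD8 cells is not a convincing explanation, because depleted mice respond at least as well as controls. Nor is 7% a plausible hard ceiling hiding an LPS effect, as these responses can occupy more of the spleen.

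She can conclude that LPS given one day after infection roughly halves the day 8 splenic frequency of gp33- and np396-specific CD8 T cells, and that NK depletion abolishes this reduction. The significant interaction is the appropriate evidence that the effect is NK-dependent. Depletion alone has at most a small effect, and 7% versus 6% would need its own comparison. The experiment does not establish whether NK cells kill the T cells or act indirectly through antigen-presenting cells, cytokines or viral load, and it does not address viral clearance or other bacterial products.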